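## Splicing inhibitors can block stress granules

In human U2OS cancer cells, isoginkgetin (100 μM, 4 h) or pladienolide B (0.5 μM, 24 h) nearly abolishes arsenite-induced stress granules. Knocking down the splicing factor SF3B1 also reduces them. Another splicing inhibitor, madrasin (30 μM, 4 h), induces small G3BP1/TIA1/poly(A) puncta that are not canonical stress granules. Comparing drug with vehicle in unstressed cells therefore misses suppression, and using only these markers mistakes other puncta for stress granules.

Suppression likely reflects a shortage of cytoplasmic mRNA, though this is only partly tested, and isoginkgetin might instead act on translation or condensation. Why madrasin induces puncta is unknown.

## Add a stress challenge and identify the puncta

1. Compare vehicle and treatment, each with and without arsenite (0.25 mM, final 30 min).
2. Score granule area and the percentage of positive cells at several pretreatment times. After 6 h of pladienolide B, granules still form but are smaller.
3. If treatment alone produces puncta, co-stain for eIF3b, eIF4B and RPS6. Separately test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM), with canonical granules as controls. Madrasin puncta lack all three markers and resist both drugs. Weigh these tests together.
4. Confirm suppression with SF3B1 siRNA (72 h) or a second inhibitor other than madrasin, and another stressor such as thapsigargin (1 μM, 1 h). These confirmations are workable, though not shown to beat alternatives, and do not prove that your drug acts through splicing.

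## A first check in another cell type

Stain the four conditions from step 1 for G3BP1 and eIF4B. Arsenite alone must give granules in most cells; otherwise, adjust its dose first. If treatment alone gives no puncta and leaves arsenite granules unchanged, report no detectable effect at that dose and time. Consistently fewer or smaller granules show suppression, so continue to step 4. If treatment alone gives puncta, follow step 3 before naming them. This check detects either problem but cannot explain it.

## Where this applies

Isoginkgetin suppression and madrasin puncta also occur in A549 cells. In U2OS cells, blocking mRNA export or transcription also reduces granule formation or size. Madrasin is an exception to the block: after arsenite, most cells still form granules containing eIF3b and eIF4B, though not RPS6. These effects are not established in primary cells or tissues.

## Choosing your design

G3BP1 or TIA1 staining is enough for counting granules from a characterized inducer, such as arsenite, in otherwise untreated cells. Drug versus vehicle suffices if you claim only that marker-positive puncta appear. To claim that perturbing splicing, transcription or export changes stress granule assembly, include the arsenite challenge and classify any puncta.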